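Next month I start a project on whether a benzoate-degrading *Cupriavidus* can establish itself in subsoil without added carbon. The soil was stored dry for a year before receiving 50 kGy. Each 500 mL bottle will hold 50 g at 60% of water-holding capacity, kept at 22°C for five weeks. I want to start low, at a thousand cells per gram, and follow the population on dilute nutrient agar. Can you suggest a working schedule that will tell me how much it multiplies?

Build the schedule around showing that the late colonies really are *Cupriavidus*. Your dose may leave some bacteria alive, particularly in dry soil, where *Deinococcus* is a known survivor. Five weeks of moisture and nutrients from dead microbes could let a handful overtake your small inoculum. Total counts would then climb even if your strain never divided. Evidence on the frequency and size of this error is sparse, which is why you should examine your own soil.

1. This month, wet several portions and keep them at 22°C. Plate them weekly, and watch each plate for seven days or more.
2. If there is any growth, autoclave all the filled, moistened bottles in the last few days before inoculation, so that they share the same chemical changes. One 20-minute run at 123°C is a reasonable first attempt, but repeat the incubation test afterward.
3. On day zero, give at least three bottles sterile buffer alone. Give the others the same volume of washed cells, and plate immediately to find how many you recover. House and handle both sets identically.
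4. Sample both sets on days 2, 4 and 7, then weekly through the plateau. Never drop the buffer-only bottles, since their last sample is especially informative. Record the sensitivity too: spreading 0.1 mL of a tenfold soil dilution detects about 100 colony-forming units per gram.
5. At each sampling, tally the colony types and test representatives by strain-specific PCR. Many soil bacteria use benzoate, so parallel benzoate plates can substitute only if control soil produces no colonies on them.
6. Finally, convert the counts to a dry-soil basis. Multiply the total, N, by the confirmed fraction, f, and compare it with the recovered starting population, N0. Net doublings are log2(fN/N0).

With clean controls throughout and verified colonies, you can use the dilute nutrient agar counts directly.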